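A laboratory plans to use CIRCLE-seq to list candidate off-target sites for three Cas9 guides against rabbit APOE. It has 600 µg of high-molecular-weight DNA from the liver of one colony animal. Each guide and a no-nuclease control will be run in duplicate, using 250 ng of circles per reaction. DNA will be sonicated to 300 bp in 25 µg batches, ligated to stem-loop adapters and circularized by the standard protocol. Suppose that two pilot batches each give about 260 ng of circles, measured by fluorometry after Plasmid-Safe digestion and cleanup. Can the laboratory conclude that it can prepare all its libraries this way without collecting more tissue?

Three guides and one control, each in duplicate, make eight reactions, requiring 2 µg of circles. At 260 ng per batch, eight batches suffice and consume 200 µg of genomic DNA. The full 600 µg supports 24 batches, including the pilots, or about 6.2 µg of circles. Even a separate duplicate control for every guide would bring the total to only twelve batches.

This calculation holds if the measured DNA is mostly usable circles. Fluorometry does not distinguish circular from linear molecules, but the reading was taken after Plasmid-Safe digestion and cleanup, the same stage at which the standard protocol defines its input. The heavy losses from ligation, circularization and digestion are therefore already counted, and a recovery near 1% is unsurprising for this method.

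The source is rabbit liver, whereas CIRCLE-seq is usually run on DNA from cultured human cells. Liver is rich in mitochondria, whose circular genomes could resist the exonuclease and inflate the reading. However, sonication to 300 bp breaks these roughly 17 kb molecules along with the nuclear DNA, removing that advantage. Tissue contaminants might inhibit ligation, but any such effect is already reflected in pilots made from this preparation. The rabbit genome is also close to the human genome in size, so 250 ng samples a comparable number of copies of each locus.

The narrow margin between 260 ng recovered and 250 ng required means that some individual batches may fall short. All come from the same DNA and can be pooled, so only the total matters. Average yield would have to fall to about 83 ng per batch, a third of the pilot value, before the stock became limiting, and two agreeing pilots give no reason to expect that.

There is little risk of running out, and the laboratory can prepare all its libraries as planned without collecting more tissue.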